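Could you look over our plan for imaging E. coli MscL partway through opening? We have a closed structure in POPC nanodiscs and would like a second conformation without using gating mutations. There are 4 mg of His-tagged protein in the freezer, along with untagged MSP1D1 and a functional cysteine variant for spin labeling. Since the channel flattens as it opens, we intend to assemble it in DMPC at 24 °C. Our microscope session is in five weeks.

Make DSPC your main preparation. Choosing a short lipid follows liposome reasoning, but in nanodiscs MscL stays closed in DMPC and DOPC. Long, saturated DSPC, assembled far below its 55 °C melting point, favors flattened, expanded channels. Sparse lipids stretching across a fixed disc area may be responsible, although that is unproven.

Dissolve DSPC in buffer with 20 mM cholate and 0.05% DDM, and mix channel, scaffold and lipid near a 1:1:80 molar ratio. Incubate for 40 minutes at room temperature, add detergent-adsorbing beads overnight at 4 °C, and purify on nickel resin. Resist warming the mixture or adding lipid for yield, since either might weaken the effect. Prepare DOPC discs alongside.

Before making grids, run DEER on your labeled variant in both lipids. Proceed if DSPC reproducibly departs further from the simulated closed distance distribution than DOPC does.

Collect generously and classify without symmetry first, looking for shorter side views and wider pores. Expect to place helices only, and describe the state as expanded, because it falls well short of fully open.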